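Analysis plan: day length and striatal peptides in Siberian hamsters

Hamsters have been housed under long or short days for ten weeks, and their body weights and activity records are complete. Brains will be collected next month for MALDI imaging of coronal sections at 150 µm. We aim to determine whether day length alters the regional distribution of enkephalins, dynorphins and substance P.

Tissue eligibility. Only brains heat-stabilized before freezing will enter the main comparison. Even prompt snap-freezing merely suspends peptidases, which probably restart at thaw-mounting and can erase a peptide from one region while sparing another.

Each whole, fresh brain will enter a conductive stabilizer, preheated to 95 °C, with heating starting at a fixed delay within one minute of decapitation. We will evacuate the holder, complete the structure-preserving fresh-tissue cycle, then freeze the brain for storage at −80 °C. Minor flattening and voids are acceptable at 150 µm.

Quality control. Many intact peptides should give roughly two to six times more signal, but that expectation rests on limited rat data. A hamster pilot will therefore include snap-frozen controls. For each region, we will divide substance P(1–9) intensity by intact substance P intensity. We will proceed if heating raises the parent and lowers the fragment, since a rise in both could reflect sensitivity alone.

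Main comparison. Regional intensities will be root-mean-square normalized and compared between day lengths, with each animal as one replicate.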